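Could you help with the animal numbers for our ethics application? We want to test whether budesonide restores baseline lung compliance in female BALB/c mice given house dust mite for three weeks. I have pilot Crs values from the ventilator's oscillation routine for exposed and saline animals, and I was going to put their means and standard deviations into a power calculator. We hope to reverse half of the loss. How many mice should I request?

Change the primary outcome to full-range compliance from degassed lungs before calculating anything. Expect exposure to lower it by about 35%, against roughly 3% for Crs and 6% for partial loops. Powering on Crs could commit you to hundreds of mice per arm.

Run a small new pilot within three days of the final exposure. Collect any other mechanics first, as this procedure is terminal. With the mouse deeply anesthetized, give pure oxygen for about five minutes and occlude the airway for another five. Ramp slowly to 40 cmH₂O, come down to −10, and take C = ΔV/ΔP at about 3–7 cmH₂O during deflation.

Then use n ≈ 16[SD/(fΔ)]² per group for 80% power. Here Δ is the pilot's deficit in C, SD is its between-animal standard deviation, and f is the fraction reversed. With f = 0.5, you need four times as many mice as for detecting the deficit itself.

My rough percentages come from untreated animals in one laboratory, so base the application on your own pilot and allow for technical losses.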